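A brain imager would naturally assume that two smoothing filters of equal width do equal amounts of smoothing. But a filter confined by anatomical boundaries averages fewer voxels. If the accuracy score penalises smoothing, that filter can win by doing less, while anatomy takes the credit.

Now think of mice with compressed spinal cords. The more capable group can take shorter, wider steps, probably because pain makes them guard their paws, and gait analysis then ranks them as weaker. In both stories, the score answers to two things and we have credited only one.

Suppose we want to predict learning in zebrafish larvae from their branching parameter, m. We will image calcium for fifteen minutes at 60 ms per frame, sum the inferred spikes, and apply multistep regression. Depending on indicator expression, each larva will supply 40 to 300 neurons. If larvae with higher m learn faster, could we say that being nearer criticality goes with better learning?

Notice that the amount sampled varies between individuals, and anything else that feeds a score can lend it a correlation. Neuron count is our voxel count, our pain sensitivity. If well-labelled larvae happen to learn faster, we could get this result with no difference in criticality.

You couldn't deduce the direction from those stories, so learn it. When a fixed subset of neurons is summed into slow frames, multistep regression can underestimate m, badly below roughly 100 neurons in simulations. So draw random subsets from each larva and watch where m stops climbing. Before looking at learning scores, pick one count there, provisionally 125 or more. Set aside larvae below it, average repeated draws for the rest, and only then test the correlation.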